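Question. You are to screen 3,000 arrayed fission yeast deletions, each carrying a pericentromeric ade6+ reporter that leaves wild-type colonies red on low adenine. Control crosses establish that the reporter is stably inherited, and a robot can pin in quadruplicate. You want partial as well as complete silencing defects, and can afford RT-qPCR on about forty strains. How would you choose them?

Model answer. Losing the reporter is the obvious concern, but its stable inheritance makes that unlikely to limit the screen.

The harder demand is to recognise small effects among thousands of different mutants. If a signal depends on many processes, slight shifts can arise from any of them, and these may outnumber the shifts being sought.

The tempting signal here is colony colour. Many deletions probably alter pigmentation without disturbing silencing, although this explanation is untested. Choosing pink colonies would risk spending most of the forty assays on poor candidates.

I would choose by growth without adenine. On limited evidence, the two readouts find strong defects about equally well, but intermediate growth is roughly four times richer in known silencing genes than intermediate colour. Pin onto adenine-free PMG with wild type, clr4Δ and sir2Δ, and incubate at 32°C for about five days, until sir2Δ separates from wild type. Grade colony size as 1 (strong), 2 (intermediate), 3 (slightly above wild type) or 4 (wild type). Send every 1 and 2 for RT-qPCR, with no colour requirement and no places reserved for pink strains.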